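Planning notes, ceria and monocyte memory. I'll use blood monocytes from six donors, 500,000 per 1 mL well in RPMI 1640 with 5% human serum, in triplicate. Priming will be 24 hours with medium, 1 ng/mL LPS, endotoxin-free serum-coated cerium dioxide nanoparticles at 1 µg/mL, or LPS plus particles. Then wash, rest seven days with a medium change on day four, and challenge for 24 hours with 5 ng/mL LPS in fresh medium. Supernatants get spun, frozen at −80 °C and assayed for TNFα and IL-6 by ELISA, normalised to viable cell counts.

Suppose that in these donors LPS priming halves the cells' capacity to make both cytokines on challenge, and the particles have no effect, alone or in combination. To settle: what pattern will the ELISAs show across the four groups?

The ELISA measures cytokine that has accumulated since the last medium replacement, here the 24 hours of challenge. Dividing by viable cell count turns that into output per cell, allowing for differences in survival.

Could secretion left over from priming contribute? It would have to continue at a rate comparable to a fresh LPS response a week after washout. TNFα and IL-6 production peak within the first day and then subside, and the wash, day-four change and fresh challenge medium remove what was released earlier. Any remainder should be negligible beside the response to 5 ng/mL LPS.

Expected pattern for both cytokines, relative to each donor's medium-primed wells:

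- Medium priming gives the full response, set at 100%.
- Particles alone give about 100%.
- LPS priming gives about 50%.
- LPS plus particles gives about 50%.

Absolute concentrations may vary severalfold between donors, so I'll average triplicates and compare within donors (n = 6). The ELISAs should show LPS tolerance, with ceria neither inducing memory nor modifying it.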